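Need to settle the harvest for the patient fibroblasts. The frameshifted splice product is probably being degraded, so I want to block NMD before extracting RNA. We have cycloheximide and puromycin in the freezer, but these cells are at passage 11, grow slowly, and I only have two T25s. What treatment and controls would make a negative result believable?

I'd use cycloheximide at 100 µg/ml for 4 to 6 hours, with puromycin (200 µg/ml, 6 hours) as the fallback.

1. Split one flask into matched treated and vehicle wells of a six-well plate. Keep the other for freezing and repeats.
2. Treat at 70 to 80% confluence, alongside healthy fibroblasts, since blocking NMD also reveals normal splicing noise.
3. Lyse directly in the well, treat with DNase and include no-RT controls.
4. Confirm that an endogenous NMD target, such as the SRSF3 poison exon isoform, rises severalfold.
5. Amplify from at least two exons away on each side, and sequence across a heterozygous exonic variant if available.

A negative is believable if the NMD control rises and both alleles are evenly represented. Persistent imbalance suggests reduced transcription or a product your PCR misses, such as a retained intron.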